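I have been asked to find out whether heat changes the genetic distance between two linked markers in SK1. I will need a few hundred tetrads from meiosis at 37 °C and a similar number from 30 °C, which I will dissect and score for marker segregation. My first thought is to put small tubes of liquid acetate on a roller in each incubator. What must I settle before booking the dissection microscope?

The supply of asci near the upper temperature limit depends heavily on how the cells are sporulated. At 37 °C, I should expect under a tenth of SK1 cells to sporulate in liquid, but at least three quarters on plates. My tubes could leave me hunting for enough tetrads to map anything. I will therefore grow the diploid overnight in YPD, spread it on acetate plates and allow ten days. The 30 °C control gets the same treatment, so that a shift in map distance is not confounded with method.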